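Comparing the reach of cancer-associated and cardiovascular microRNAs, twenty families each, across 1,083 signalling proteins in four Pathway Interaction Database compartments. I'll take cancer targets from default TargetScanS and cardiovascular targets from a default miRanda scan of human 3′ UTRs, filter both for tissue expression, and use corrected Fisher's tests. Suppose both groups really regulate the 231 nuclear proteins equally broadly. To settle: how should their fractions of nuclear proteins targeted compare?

Suppose you end up reporting that cardiovascular microRNAs reach more nuclear proteins, with a convincing corrected P value, when the truth is a tie. The expression filter would have worked and Fisher's test would have compared the counts correctly. Neither can see the earlier step where each group got its own prediction program, which makes disease group and method completely confounded.

Poor overlap between programs would not matter much by itself, because different lists can cover similar fractions. The trouble is that these defaults differ systematically in stringency. TargetScanS requires seed matches conserved across species. A default miranda scan of human UTRs scores complementarity and duplex energy without a conservation filter, so it accepts many sites that TargetScanS discards. As a rough estimate, that means a few hundred targets per family from TargetScanS against thousands from miRanda.

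Pooling twenty families will not erase that gap. For illustration, if each family hits 3% of the proteins under one method and 15% under the other, independent hits give coverage of about 46% and 96%. Shared targets and short UTRs would lower both figures, but with 231 proteins a gap of roughly 10 to 15 percentage points could already be significant. Tissue filtering removes unexpressed genes, but it leaves the excess predictions in expressed ones.

So expect the cardiovascular fraction to come out substantially higher, possibly near saturation among expressed proteins, even though true regulation is equally broad. The other compartments will probably show the same direction, and none of it would establish a biological difference. Run all forty families through one pipeline with the same UTRs, conservation rule and thresholds, then repeat with the other program as a sensitivity check. Compare per-family coverage as well as pooled coverage, ideally against random family sets matched for conservation. Only on that common footing should you expect similar fractions.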